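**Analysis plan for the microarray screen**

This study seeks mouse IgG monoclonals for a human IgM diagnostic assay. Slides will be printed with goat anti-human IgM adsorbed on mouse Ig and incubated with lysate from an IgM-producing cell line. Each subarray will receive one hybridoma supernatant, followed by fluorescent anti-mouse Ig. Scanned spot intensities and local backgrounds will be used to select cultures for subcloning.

Intensity alone will not define a hit, because the printed antiserum may retain any mouse IgM despite adsorption. Duplicate arrays will therefore be probed with labeled protein G, which leaves IgM undetected. They will be printed with F(ab')2 antibody to keep protein G from binding the spots themselves.

Candidates must show lysate-dependent signal with both probes and will be confirmed on purified antigen. Cultures positive only with anti-mouse Ig will be isotyped to recover weak IgG. As supporting evidence is slight, each antiserum lot will be challenged with irrelevant mouse IgM without lysate.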